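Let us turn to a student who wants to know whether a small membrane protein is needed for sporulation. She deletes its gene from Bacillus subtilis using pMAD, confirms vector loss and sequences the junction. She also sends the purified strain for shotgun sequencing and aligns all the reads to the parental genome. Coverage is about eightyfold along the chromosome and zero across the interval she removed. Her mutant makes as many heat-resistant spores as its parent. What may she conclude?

A rushed verdict of "dispensable" can be wrong when pMAD construction has left a working copy of the gene at another address. The junction still looks perfect, which is why we normally try to amplify a piece from within the deleted sequence before believing the phenotype. But look at her coverage. Shotgun reads come from the entire genome, so a relocated copy would have filled that gap in the alignment. The gap is empty. She can take her spore counts at face value and conclude that sporulation, as she tested it, does not require this protein.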